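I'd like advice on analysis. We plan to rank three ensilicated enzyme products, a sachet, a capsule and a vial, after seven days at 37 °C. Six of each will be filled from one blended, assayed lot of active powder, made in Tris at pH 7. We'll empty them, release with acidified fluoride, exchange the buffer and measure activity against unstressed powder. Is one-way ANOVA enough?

Most people would ask whether fluoride inhibits the enzyme, but your buffer exchange removes it. What caught my eye was several products being ranked after one preparation method. If their ideal conditions differ, the ranking partly reflects the method, as when bacteria screened for iron-binding compounds on one nutrient look poor because they prefer another. With silica, Tris can capture basic proteins and miss acidic or near-neutral ones, which may need 50 mM glycine at pH 7.4.

For that bias to arise, the candidates must differ during the reaction. Yours contain the same protein from the same lot, and become different only at packing. The reaction buffer cannot have favoured any of them.

Carry on with the Tris powder. Treat each package as one replicate, express its activity as a fraction of the unstressed value, and run the ANOVA, followed by Tukey comparisons.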